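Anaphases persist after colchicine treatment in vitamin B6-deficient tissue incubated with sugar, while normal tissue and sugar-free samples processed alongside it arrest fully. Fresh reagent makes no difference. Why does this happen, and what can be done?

Most likely the spindles are surviving. In fly pyridoxal kinase mutant brains, glucose can make spindles resist colchicine, possibly because tubulin loses its terminal tyrosine and the microtubules become more stable. Other tissues, sugars or causes of B6 deficiency may behave differently. Your controls rule out bad reagent.

Alternatively, stressed cells can lose cohesion or slip out of arrest, leaving separated chromatids that mimic anaphase. Cells may also have entered anaphase before treatment and stalled, perhaps through chromosome bridges or energy depletion.

The quickest test is to stain for tubulin and DNA, omitting hypotonic treatment and acid fixation. If spindles remain, include 1.7 mM tyrosine (0.31 mg/ml, dissolved in warm saline and cooled before adding serum) from the start of incubation in every group. Expect only partial improvement, so stain again, and check that breakage is similar with and without it. Five times the colchicine, or 10 µM nocodazole, are unproven fallbacks.

Scattered chromatids without spindles indicate cohesion loss or slippage, so shorten the arrest to 30 to 45 minutes and reduce hypotonic swelling. Bridged or pyknotic figures without spindles suggest stalled or dying cells, so lower the sugar or shorten the exposure.

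In the same run, include an equimolar mannitol control for osmotic effects and a 1 mM pyridoxal phosphate rescue to confirm dependence on B6. Use pyridoxal phosphate only as a control, because it also suppresses chromosome breakage.

If nothing restores arrest, score bridges and fragments in unarrested tissue, or use phosphorylated H2AX (H2Av in flies) staining. Meanwhile, report anaphase frequency separately, because cells escaping arrest could reduce your metaphase yield.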